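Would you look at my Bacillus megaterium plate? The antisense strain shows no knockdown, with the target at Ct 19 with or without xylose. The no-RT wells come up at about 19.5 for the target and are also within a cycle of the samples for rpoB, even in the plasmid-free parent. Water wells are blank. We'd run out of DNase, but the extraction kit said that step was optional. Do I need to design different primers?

No, keep your primers. This is genomic DNA in the RNA preps. A no-RT signal only half a cycle behind the sample means roughly 70% of what you're measuring is DNA, which could easily hide a knockdown. Seeing it for rpoB and in the plasmid-free parent points to the chromosome, and the blank water wells clear your PCR reagents.

DNase isn't optional for bacterial RT-qPCR, but you can rescue the RNA you have left. Treat it in solution with RNase-free DNase, typically for 30 minutes at 37 °C at the supplier's recommended dose, then remove the enzyme with a cleanup column or inactivation reagent. This is usually more thorough than on-column digestion. Avoid heating it without EDTA, since magnesium fragments hot RNA.

Before making more cDNA, run the treated RNA alone with the rpoB primers, and digest again if it still comes up much before Ct 30. Requantify too, because your earlier readings included DNA. On the final plate, no-RT wells should trail their samples by at least five cycles, ideally ten. If DNA persists, re-extract from fewer cells or use acid phenol.

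This plate can't tell you whether the antisense works. If clean RNA still shows no change, map the amplicon. One within the antisense region detects the antisense too, and one downstream may detect RNA left after cleavage. That RNA doesn't survive in every system, so check by comparing with a pair that has one primer inside the region and one beyond it. Then measure protein or activity, since antisense can block translation alone.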